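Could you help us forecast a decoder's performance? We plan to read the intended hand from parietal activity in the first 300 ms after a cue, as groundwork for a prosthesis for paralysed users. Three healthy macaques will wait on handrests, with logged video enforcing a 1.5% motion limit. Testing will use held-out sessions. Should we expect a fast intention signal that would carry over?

Most people would ask about overfitting, which your held-out sessions already address. I'm more interested in using "below the limit" as a substitute for "unable to move". A screen removes large events while leaving small ones that may be highly informative, and a decoder exploits any dependable difference, whatever its origin.

If a monkey shifts the cued hand minutely, the resulting neural activity could fall inside your 300 ms. This is probably one source of transient parietal hand tuning, although the evidence is sparse and correlational. Your accuracy would then overstate what is available from someone whose hand supplies no movement feedback. You might see excellent early decoding in one monkey and almost none in another.

Before forecasting, build a second decoder that sees only the hands. Give a cross-validated linear discriminant the accepted trials' cue and delay motion, referenced to pre-cue values, and compare its prediction of the instructed hand with shuffled labels in each monkey. Base your forecast on whatever early tuning remains in animals whose motion is uninformative, adding electromyography if you need to exclude contractions that the camera can't see.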